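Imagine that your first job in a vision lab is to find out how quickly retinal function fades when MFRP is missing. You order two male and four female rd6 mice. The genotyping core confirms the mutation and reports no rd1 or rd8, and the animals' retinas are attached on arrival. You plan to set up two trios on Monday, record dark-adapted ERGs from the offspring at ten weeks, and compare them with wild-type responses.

A genotyping assay tells you only about the site that it examines. Your core's rd1 test looks at exon 7 of *Pde6b*. Another allele of that gene, rd10, sits in exon 13, and bought rd6 mice can carry it while passing everything you have done so far.

Now let two carriers meet. On average, a quarter of their young are homozygous. Those mice lose the outer nuclear layer by six weeks, and their ten-week scotopic ERG is flat, where rd6 alone would merely reduce it. You would credit all that damage to MFRP.

So postpone Monday's matings. Amplify exon 13 from all six animals and Sanger sequence it for c.1678C>T. You want only C on the coding strand. Any animal with a T peak should be replaced, or crossed to a noncarrier to obtain clean descendants. We don't know how widespread this allele is, but checking takes one amplicon each.

Then put the first litters under the OCT at four and six weeks. If some show detachment or drastic thinning, suspect a mutation you haven't tested for.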